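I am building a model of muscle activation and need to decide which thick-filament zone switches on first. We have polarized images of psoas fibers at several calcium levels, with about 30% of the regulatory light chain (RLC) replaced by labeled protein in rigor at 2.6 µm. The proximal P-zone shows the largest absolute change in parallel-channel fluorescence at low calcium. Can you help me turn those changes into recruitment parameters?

Normalize first, because extra label could explain that larger change. Rigor exchange favors sites outside overlap, placing RLC in the P-zone and troponin C in the I-band. Accessibility apparently beats loosening by cross-bridge strain.

Fit zonal label densities to total intensity, allowing for measured blur. Other groups' findings are mixed, so check against an evenly labeled model. Derive the orientation parameter P2 from all four polarization channels, then fit observed P2 = blur(density × P2) / blur(density). Base recruitment on each zone's P2 versus calcium, and take head numbers from filament geometry.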